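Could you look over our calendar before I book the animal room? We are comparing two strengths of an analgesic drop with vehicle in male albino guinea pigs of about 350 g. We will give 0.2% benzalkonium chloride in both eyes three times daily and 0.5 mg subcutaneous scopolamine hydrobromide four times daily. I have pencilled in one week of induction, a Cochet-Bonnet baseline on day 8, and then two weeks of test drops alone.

Book five weeks, move the baseline to day 21, and keep both inducing agents going to the end. Your baseline falls close to an injury phase, around day 10, when corneas swell, may ulcerate and scarcely feel touch. They become hypersensitive by day 21 on the same doses. Your calendar would tangle treatment with both that injury phase and withdrawal.

Add saline controls and pre-induction readings, and settle veterinary checks and humane endpoints first, as ulcers sometimes progress.

At baseline, score blinking and eyelid opening before contact. Work down from 60 mm in 5 mm steps until two touches out of three trigger blinks. Look for around 50 mm, with controls near 25–30 mm. Randomize animals that are hypersensitive and still dry, with edema and ulcers mostly healed. Review the rest for welfare and retest later.

Treat on days 22–35, comparing against same-day vehicle readings, which should stay high. Shorter lengths indicate relief only if the cornea is no worse.

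Only one laboratory's experience supports these dates, so verify them with regular slit-lamp and sensitivity checks.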